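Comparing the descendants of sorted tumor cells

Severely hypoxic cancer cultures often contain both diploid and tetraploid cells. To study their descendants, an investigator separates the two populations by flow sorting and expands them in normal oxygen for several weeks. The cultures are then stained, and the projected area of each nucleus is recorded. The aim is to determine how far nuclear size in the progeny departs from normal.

The answer depends chiefly on what represents normal. The exposed diploid fraction seems suitable, but a sorter records DNA content only on the day of sorting. Within roughly six to ten passages, these cells can develop nuclei resembling those of the tetraploid fraction, possibly through delayed cytokinesis failure. Diploids that never experienced hypoxia retain their size. Comparing the exposed fractions alone can thus make two altered populations look unaffected.

A sound design sorts both ploidy classes from exposed and unexposed cultures. All four fractions and the parental line are measured after sorting, every few passages, and at the passage of use. Each area is expressed as log2(area / reference median), with passage-matched, unexposed diploids supplying the reference. Results are summarized by the median ratio and the share of nuclei exceeding the reference's 95th percentile.

Early measurements reveal which population moved, while DNA cytometry establishes its present ploidy. Purity checks and repeated sorts help exclude outgrowth of contaminating tetraploids. Because support for delayed enlargement is limited to one cell line, each new system requires these checks.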